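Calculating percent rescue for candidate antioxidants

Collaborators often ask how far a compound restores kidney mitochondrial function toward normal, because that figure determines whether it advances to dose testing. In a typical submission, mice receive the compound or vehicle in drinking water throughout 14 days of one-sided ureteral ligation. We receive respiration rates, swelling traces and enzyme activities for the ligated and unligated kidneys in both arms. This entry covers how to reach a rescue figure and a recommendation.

1. Obtain the normal value from sham-operated mice. The unligated kidney faces additional filtration and blood-borne injury signals, and can have substantial mitochondrial defects of its own. An oral drug also reaches both kidneys. Helping both may leave the gap unchanged, while harming the unligated one may resemble rescue. If shams are missing, request a new cohort containing both treatment arms and concurrent vehicle-treated shams.
2. Harvest at the same interval and assay all groups together at matched protein concentration. Otherwise, batch differences enter the rescue figure.
3. Establish the injury in vehicle-treated mice. Give confidence intervals for ligated minus sham, unligated minus sham and the paired side difference. Accept the unligated kidney as normal only if its interval against sham rules out a meaningful change.
4. Do this endpoint by endpoint, with pyruvate plus malate as well as succinate plus rotenone. Preserved pyruvate respiration or membrane potential can coexist with poor succinate respiration, and catalase or glutathione peroxidase may increase on the unligated side alone.
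5. Tabulate absolute absorbance at 520 nm and the fractional calcium response, (initial − final)/initial. A small response can look protective when the mitochondria were already swollen.
6. Investigate low absorbance with EGTA and cyclosporin A, since both permeability transition and purity influence scattering. Check recovery as well, without treating equal recovery as evidence of health.
7. Calculate percent rescue = 100 × (T − V)/(S − V). T and V are the ligated-kidney means with compound and vehicle, and S is the sham mean. Obtain an interval by resampling whole mice, and use the ratio for recommendations only when S and V clearly differ, because a small denominator makes it unstable.
8. Until shams are available, report T − V without claiming a return to normal. Do not borrow a correction factor, since evidence on the unligated kidney is sparse and each strain and duration needs its own check.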